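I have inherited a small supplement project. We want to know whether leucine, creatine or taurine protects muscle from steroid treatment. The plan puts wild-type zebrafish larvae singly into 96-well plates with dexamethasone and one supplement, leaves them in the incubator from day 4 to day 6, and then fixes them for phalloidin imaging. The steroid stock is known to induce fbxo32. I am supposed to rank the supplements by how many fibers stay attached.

These fish will spend two days sitting almost still in tiny wells. Their weakened fibers will probably see too little strain to detach, so even the steroid-only group could score zero, leaving nothing for a supplement to rescue.

I need to make them swim before fixation. After dosing, I will move them into equal volumes of medium and hold them, unanesthetized, at a measured 39 °C for an hour, with matching groups at 28.5 °C. Then I will note deaths, add 0.2 mg/mL tricaine, fix in 4% paraformaldehyde at 4 °C for at least 18 hours, and count detached fibers on coded images.

Support for those heat settings is thin, so steroid and vehicle alone go first. I want mild damage in the former and nearly none in the latter, and I will shorten the hour if fish die. I must also watch activity, because a supplement that makes larvae lethargic could falsely top the ranking. Any hit will mean protection under heat challenge, which could include protection from direct protein stress.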